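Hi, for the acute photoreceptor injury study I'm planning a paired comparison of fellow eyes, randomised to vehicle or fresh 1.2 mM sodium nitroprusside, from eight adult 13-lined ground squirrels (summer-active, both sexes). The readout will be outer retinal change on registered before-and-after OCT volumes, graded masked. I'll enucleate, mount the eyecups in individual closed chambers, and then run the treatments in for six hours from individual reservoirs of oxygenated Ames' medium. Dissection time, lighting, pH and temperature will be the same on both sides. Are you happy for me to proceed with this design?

Fellow eyes share an animal's age, sex and seasonal state, and randomisation keeps any left-right handling habit from lining up with treatment. With dissection time, lighting, pH and temperature matched too, any remaining asymmetry would mostly have to arrive with the nitroprusside.

Could the added salt alter retinal thickness by itself? At 1.2 mM, two sodium ions and one complex anion contribute about 3.6 milliosmoles per litre, a little over one percent of the medium's total. That is an implausible source of substantial outer retinal change, so an osmotic control would add little.

Could the OCT see the solution rather than the injury? Nitroprusside is coloured, but its absorption lies mainly in the ultraviolet and shorter visible wavelengths, away from the usual near-infrared imaging band. Its effect on refractive index at this dilution is negligible. Registration to each eye's baseline handles starting differences in anatomy, and masking protects the grading.

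What about its breakdown products? Nitroprusside is light-sensitive and can yield cyanide and iron as well as nitric oxide. That would matter if you were attributing the damage specifically to nitric oxide, but in an injury study those products are part of the treatment. Fresh solution and consistent lighting limit variation in their release.

Might they reach the control eye and shrink the contrast? Nitric oxide and hydrogen cyanide can travel through shared fluid or headspace, but each eyecup has its own closed chamber and reservoir, which removes those routes.

Finally, six hours outside the animal may cause some swelling or detachment regardless of treatment. The vehicle eye spends the same time in the same oxygenated medium, so the paired difference in change accounts for that background. Eight pairs could miss a subtle effect, but are a reasonable number for seeking a marked acute lesion.

Yes, I am happy for you to proceed as designed.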